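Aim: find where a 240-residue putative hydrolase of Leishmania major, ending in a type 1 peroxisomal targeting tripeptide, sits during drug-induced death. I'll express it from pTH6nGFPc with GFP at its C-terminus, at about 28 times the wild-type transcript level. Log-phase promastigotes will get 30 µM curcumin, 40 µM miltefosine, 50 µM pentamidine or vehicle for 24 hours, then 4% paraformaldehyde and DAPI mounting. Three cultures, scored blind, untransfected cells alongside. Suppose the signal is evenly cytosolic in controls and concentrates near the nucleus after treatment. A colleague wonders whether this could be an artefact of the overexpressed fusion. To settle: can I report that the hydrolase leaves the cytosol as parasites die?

Overexpression could saturate import or encourage aggregation, but the position of the tag is the more basic problem. A type 1 targeting tripeptide is recognised by PEX5 only at the extreme C-terminus. Putting GFP after it blocks that recognition, so the fusion should remain cytosolic at any expression level, whereas the native hydrolase is predicted to be in glycosomes. The even signal in controls is exactly what a masked targeting sequence would produce.

That removes the starting point of the claim, because the native protein may never have a substantial cytosolic pool to leave. The perinuclear signal could be mistargeted protein aggregating, or cytoplasm redistributing as dying promastigotes shrink and round up. Blind scoring and three cultures can establish that the pattern is reproducible, and untransfected cells cover autofluorescence, but none of these shows that the native enzyme behaves the same way.

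I'll move GFP to the N-terminus, leave the tripeptide free and express it near the native level, or use an antibody against the endogenous protein. I'll co-stain for a glycosomal marker such as aldolase and repeat the treatments with a GFP-only line alongside. Digitonin fractionation can check independently whether the enzyme changes compartment.

I cannot report that the hydrolase leaves the cytosol as parasites die. This result would show only that a probably mistargeted fusion redistributes after drug treatment.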